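Indole protection assays are meant to identify the genes that bacteria need for indole to shield them from an antibiotic. Mutations can shift the protective dose, possibly by altering a balance of defence and stress. Tested only at its parent's dose, a mutant may falsely appear beyond protection.

Artificial membranes present a similar trap. An oil pretreatment containing silicone seals pure lipid across a small hole, but can leave a lipid-polymer blend leaky, perhaps by disturbing its packing. Each newcomer is blamed for failing under conditions developed for something else.

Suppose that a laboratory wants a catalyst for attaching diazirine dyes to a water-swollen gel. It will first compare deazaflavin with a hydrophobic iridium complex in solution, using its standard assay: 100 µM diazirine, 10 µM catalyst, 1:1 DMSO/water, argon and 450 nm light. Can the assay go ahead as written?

The inherited condition, corresponding to the dose and the oil, is a solvent that keeps iridium dissolved. Deazaflavin is the newcomer, and it has a known incompatibility: when illuminated, it converts DMSO to dimethyl sulfone and so degrades sooner. The assay will underrate it for an aqueous job.

Amend the plan by running deazaflavin at the same concentrations in phosphate-buffered saline, pH 7.4, with only 2% DMSO carried over from stocks. Measure conversion at 1, 2, 5 and 15 minutes. Retain DMSO/water for the hydrophobic complex, and include a water-soluble iridium analogue in buffer for a direct comparison.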